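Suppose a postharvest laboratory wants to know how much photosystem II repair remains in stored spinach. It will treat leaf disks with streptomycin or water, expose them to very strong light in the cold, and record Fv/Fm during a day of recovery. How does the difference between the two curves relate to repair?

Measure de-epoxidation by HPLC alongside Fv/Fm in both treatments throughout recovery. Fluorescence recovery reflects repair plus relaxation of quenching, some associated with zeaxanthin. Subtracting the curves isolates repair only if that relaxation is equal. After severe stress, streptomycin largely stops zeaxanthin epoxidation in detached Arabidopsis, pea and tobacco leaves, and impairs it less completely in spinach. The second term therefore cannot be assumed to cancel.

Epoxidation turns zeaxanthin (Z) into antheraxanthin (A), then violaxanthin (V), so A counts half: de-epoxidation = 100 × (Z + 0.5A)/(V + A + Z). Expect higher values with streptomycin and, on finding them, report the gap as confounded by retention.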